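One arginine at the edge of a DNA polymerase loop touches the DNA. Delete the loop at its customary boundaries and that residue goes too, crippling the enzyme. Spare it, and the rest of the loop proves dispensable in the same assay.

Scrambling a simulated neural network's trained connections also overshoots. Besides erasing learned wiring, it probably unsettles activity by misallocating inhibition, and an untrained but balanced network can recover most of the performance. Both controls charge two losses to one account.

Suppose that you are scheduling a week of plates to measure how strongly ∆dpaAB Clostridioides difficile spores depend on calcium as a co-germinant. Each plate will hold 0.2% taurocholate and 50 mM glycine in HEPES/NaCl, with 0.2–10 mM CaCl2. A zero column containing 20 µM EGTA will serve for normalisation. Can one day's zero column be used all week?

Every value rests on a zero made by stripping out a component, which risks stopping everything else that component supports. Chelation matches the deletion or scrambling, and trace calcium matches the arginine or stable activity. This zero would sit too low, exaggerating dependence on the signal all week.

Germination appears to need low-micromolar calcium, probably as a cofactor, far below co-germinant doses. Schedule the work as follows.

1. Give every plate its own zero in untreated buffer, labelled "no added calcium", and normalise to that.
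2. Reserve another plate for 0–50 µM EGTA, sampling closely between 2 and 10 µM.
3. At the lowest largely blocking dose, compare no addition, EGTA, equimolar CaCl2 and both.
4. Record support for a trace requirement if calcium at least partly rescues but does not stimulate alone.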